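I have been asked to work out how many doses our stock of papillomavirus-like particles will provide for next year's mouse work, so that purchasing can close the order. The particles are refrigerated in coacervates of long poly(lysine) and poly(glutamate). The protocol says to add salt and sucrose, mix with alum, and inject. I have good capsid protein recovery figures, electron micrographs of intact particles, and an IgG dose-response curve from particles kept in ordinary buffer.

Nothing between release and injection removes the polypeptides. My dose-response curve therefore describes a different formulation, and dividing recovered protein by the old dose could overstate our supply. I should expect less IgG per microgram. Even fully infectious, unheated virus can underperform after this procedure, so intact particles do not reassure me. Nor will I credit poly(lysine) as a bonus adjuvant. The polymers may hide epitopes or occupy alum, and the release solution might interfere too.

The evidence is too thin to supply a mechanism or a correction factor for our particles. I need my own measurements before giving purchasing a firm number.

First, I will look for droplets by microscopy at dosing concentration and assay antigen in both the droplets and the surrounding liquid.

Second, I will test antibody binding in solution, with released and buffer-stored particles at the same capsid concentration. A drop would point toward masking.

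Third, I will pellet each alum formulation and compute the bound fraction, 1 − (supernatant antigen / total antigen). An alum-free blank will reveal sedimenting droplets. Less binding with polymers present would point toward competition.

Fourth, and most important, I will immunize mice with unheated material at matched antigen and alum doses. The groups will be particles in buffer, particles in release solution, particles in release solution with polymers, and coacervate-derived particles, plus a polymer-only control. That series separates vehicle, polymer, and encapsulation effects. If resources allow, alum-free groups will show whether any gap persists without the adjuvant.

Fifth, I will measure IgG against native particles over serial dilutions. The old dose stands only if the lower confidence bound on the geometric mean titer ratio, coacervate over free, clears our preset margin.

Otherwise, I will try polymer removal or shorter or charge-patterned chains, each needing its own antibody test. Until then, the dose count is provisional.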